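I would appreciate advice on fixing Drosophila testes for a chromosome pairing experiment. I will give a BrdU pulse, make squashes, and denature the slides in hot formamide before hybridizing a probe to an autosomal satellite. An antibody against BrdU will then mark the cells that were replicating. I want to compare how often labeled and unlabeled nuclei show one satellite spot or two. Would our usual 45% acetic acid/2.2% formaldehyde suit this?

Most people would reach first for the standard 45% fixative, and here that is the right choice.

The combination of BrdU, testis squashes and hybridization does recall a problem in chromosome orientation FISH. There, the chromosomes are left undenatured, and signal is supposed to appear only where the BrdU-containing strand has been digested away. Working experience, though not a controlled measurement, shows that fly testes fixed in 45% acid give signal in that procedure without BrdU, which undermines the strand assignment.

You, however, denature the slides in hot formamide. Your probe is meant to reach its target in every nucleus, whether or not that nucleus took up BrdU, and replication is reported separately by the antibody. Satellite signal in an unlabeled cell is exactly what your comparison needs. This is conventional DNA FISH on heat-denatured material, where the fixative performs well.

Fix in 45% acetic acid/2.2% formaldehyde, squash, denature, hybridize and stain as you describe. Then compare the proportions of one-spot and two-spot nuclei between the two groups.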